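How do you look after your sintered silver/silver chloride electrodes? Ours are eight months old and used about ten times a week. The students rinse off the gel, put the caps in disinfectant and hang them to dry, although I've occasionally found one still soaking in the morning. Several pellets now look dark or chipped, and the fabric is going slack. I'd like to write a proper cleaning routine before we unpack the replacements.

The main thing is to stop the overnight soaking, which damages pellets, corrodes the wire junctions and ruins elastic. After roughly 350 uses some wear is expected, but soaking has probably hastened it.

Wash caps straight after recording in lukewarm water, clearing the gel with a soft toothbrush and keeping the connectors dry. Use a disinfectant approved by the cap maker, at the stated dilution and contact time, with a timer running and a rule that nobody leaves while a cap is in the bath. Rinse thoroughly, finish with distilled water, blot and dry flat, since hanging stretches wet fabric. Store them dry and away from light. Avoid bleach, hot water and metal tools, and never rechloride sintered pellets.

Darkening alone is often harmless. To sort the old electrodes, put them in 0.9% saline with the reference and ground, let them settle for ten minutes and record for five. Clean and retest any that drift or are noisier than their neighbours, and replace those that still fail or are chipped. Retire slack caps, though good electrodes can often be moved to new fabric.

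Run the same test on the replacements when you unpack them, then monthly. Number and rotate the caps so that each dries fully, and keep an initialled cleaning log by the sink.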